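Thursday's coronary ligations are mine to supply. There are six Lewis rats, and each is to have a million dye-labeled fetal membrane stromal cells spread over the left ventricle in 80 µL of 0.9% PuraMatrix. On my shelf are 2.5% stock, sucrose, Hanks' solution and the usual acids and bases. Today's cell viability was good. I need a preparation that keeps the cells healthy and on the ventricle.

The NaOH stays on the shelf. Neutralizing first would clump the peptide and kill more cells. Sonicating those clumps would fix viability, but the coat would leave the heart within an hour, however well it stuck to glass. The cells can tolerate pH 4–5 for an hour. I'll bring 29 µL of stock to 40 µL at about 10% sucrose, mix in 40 µL of cells in Hanks' at the table, and let it set on the ventricle. First I'll verify one-hour viability and retention in a pilot.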